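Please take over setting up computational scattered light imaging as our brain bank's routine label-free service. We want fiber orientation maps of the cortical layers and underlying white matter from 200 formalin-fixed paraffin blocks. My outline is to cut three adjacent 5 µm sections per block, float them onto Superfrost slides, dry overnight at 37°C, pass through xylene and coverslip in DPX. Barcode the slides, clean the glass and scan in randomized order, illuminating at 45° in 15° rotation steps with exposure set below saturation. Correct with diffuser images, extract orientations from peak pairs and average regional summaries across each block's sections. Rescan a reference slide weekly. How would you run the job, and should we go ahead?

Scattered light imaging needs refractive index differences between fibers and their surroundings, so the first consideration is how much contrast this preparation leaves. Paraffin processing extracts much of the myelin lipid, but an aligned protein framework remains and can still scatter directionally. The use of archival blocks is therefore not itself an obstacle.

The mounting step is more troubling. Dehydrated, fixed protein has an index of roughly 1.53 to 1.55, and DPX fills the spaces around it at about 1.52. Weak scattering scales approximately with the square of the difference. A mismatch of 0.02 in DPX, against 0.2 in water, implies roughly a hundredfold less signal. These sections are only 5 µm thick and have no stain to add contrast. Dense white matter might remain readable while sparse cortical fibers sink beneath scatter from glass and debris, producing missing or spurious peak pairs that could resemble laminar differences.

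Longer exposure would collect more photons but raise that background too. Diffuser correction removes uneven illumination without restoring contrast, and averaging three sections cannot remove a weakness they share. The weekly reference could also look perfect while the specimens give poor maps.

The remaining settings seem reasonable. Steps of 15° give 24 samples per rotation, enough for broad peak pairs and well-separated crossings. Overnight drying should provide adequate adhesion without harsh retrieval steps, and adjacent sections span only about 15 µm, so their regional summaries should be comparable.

The open question is what should surround the fibers during the scan. The index estimate favors water, but rehydrated mounts are unproven for these cortical maps. Since no stain has to penetrate the tissue, there is also the option of leaving the paraffin where it is.

A simple index calculation cannot predict how solid wax in tissue will behave. That has instead been tested experimentally on such sections: in paraffin they scatter far more strongly and yield gray and white matter orientations, while xylene-dewaxed, unstained sections keep only the white matter reliably. Wax probably increases contrast around the fibers, although this is unconfirmed and the gray matter advantage rests on few observations. The outline thus risks removing the cortical signal from all 600 slides.

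Go ahead, but scan after drying at 37°C with the wax still in place, skipping xylene and DPX and setting a suitably short exposure on the waxed section. On the first few blocks, require coherent cortical orientations that recur in adjacent sections before processing the rest, because good white matter maps do not establish cortical sensitivity.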